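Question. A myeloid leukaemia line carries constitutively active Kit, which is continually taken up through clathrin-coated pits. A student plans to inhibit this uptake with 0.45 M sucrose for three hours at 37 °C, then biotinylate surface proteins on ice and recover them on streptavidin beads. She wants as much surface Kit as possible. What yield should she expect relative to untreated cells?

Model answer. Expecting a large gain assumes that nothing replaces the inhibited pathway. Cells often shift the load elsewhere, so the outcome persists. Activated dendritic cells, for instance, maintain their energy supply when galactose restricts glycolysis, because respiration increases.

Here the outcome is internalisation, and the likely replacement is uptake through lipid rafts. In neoplastic mast cells, blocking clathrin alone appears to send mutant Kit that way, and can cause its degradation within three hours. Her yield could therefore stay flat or fall, wrongly suggesting that clathrin is irrelevant. The mast cell evidence varies between laboratories, and extending it to this line is a conjecture.

She should check by comparing vehicle, a clathrin block, 1 µg/mL filipin to disrupt rafts, and both blocks together for three hours. Using 50 µM Pitstop 2 in place of sucrose avoids osmotic stress. If diversion occurs, mature Kit in whole lysates should fall with Pitstop 2 and be rescued by the combination. She should harvest only under conditions that preserve this band and give plasma membrane staining.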